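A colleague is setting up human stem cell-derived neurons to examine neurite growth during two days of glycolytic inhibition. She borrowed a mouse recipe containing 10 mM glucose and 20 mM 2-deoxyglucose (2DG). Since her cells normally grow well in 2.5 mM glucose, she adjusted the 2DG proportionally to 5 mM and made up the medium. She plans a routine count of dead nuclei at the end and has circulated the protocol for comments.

The proportional adjustment needs testing before any neurites are measured. In mouse neuronal cultures, lowering both sugars at 1:2 makes prolonged treatment more lethal, although less inhibitor is present. Healthy growth in 2.5 mM glucose offers little reassurance, since that supply may fall short when 2DG competes for it. Short neurites could then simply belong to dying cells.

She should run 10, 5, 2.5 and 1 mM glucose for 48 hours in three ways: alone, with twice as much 2DG, and with twice as much mannitol. Across independent differentiations, she should score propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei. A mixture that matches its mannitol control should then be followed beyond two days and checked for inhibition, such as a fall in NADH/NAD+ at about two hours. If survival is poor, more glucose is the first thing to try.

Although 10/20 mM can spare mouse hippocampal neurons, the evidence is limited and does not establish a dose for human cells. Her own titration must decide.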